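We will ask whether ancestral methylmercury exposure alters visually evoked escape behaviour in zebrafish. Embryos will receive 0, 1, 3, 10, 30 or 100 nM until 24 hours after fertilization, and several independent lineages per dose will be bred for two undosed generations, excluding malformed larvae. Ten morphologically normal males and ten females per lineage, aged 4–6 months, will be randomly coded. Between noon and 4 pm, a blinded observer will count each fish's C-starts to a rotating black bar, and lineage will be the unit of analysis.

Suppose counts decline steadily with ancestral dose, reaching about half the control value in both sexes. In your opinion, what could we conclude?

My first thought is that methylmercury persists in tissue and enters yolk, so I wonder whether the tested fish could still be exposed. An embryo weighs roughly a milligram or less and grows several hundredfold before breeding. Each egg then takes only a small fraction of the mother's burden, and this happens twice. Even without excretion, I estimate a dilution of roughly a hundred thousandfold or more, against a dose range of only a hundredfold. Residual mercury is not a plausible cause. The exposed embryos' germ cells produce F1, but F2 arises from a germline that never met the bath.

Next I consider the routine materials. Dishes and chorions can bind methylmercury, making the delivered dose lower than the nominal one. That would alter the concentration I assign to the effect, but would not create a trend. Any solvent should be matched across doses, and it would itself need to cause a large heritable defect to explain this result. Food, netting and test lighting are shared, while coding and the afternoon window limit systematic differences in testing.

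Excluding malformed larvae is not entirely neutral either, because it could select different survivors at higher doses. However, removing the worst affected fish would more likely hide a deficit. To produce one, selection would have to favour poor responders strongly and progressively across independent lineages. I think that unlikely, and chance founder differences are similarly unlikely to line up with six doses.

I would conclude that embryonic methylmercury exposure causes a dose-dependent, transgenerational reduction in visually evoked escape responses in morphologically normal F2 adults of both sexes, reaching about 50%. I could not yet say that the mechanism is epigenetic, or that the fish see less well, since C-starts also depend on central processing and motor function. Retinal recordings and a tap-evoked startle test would help locate the defect.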